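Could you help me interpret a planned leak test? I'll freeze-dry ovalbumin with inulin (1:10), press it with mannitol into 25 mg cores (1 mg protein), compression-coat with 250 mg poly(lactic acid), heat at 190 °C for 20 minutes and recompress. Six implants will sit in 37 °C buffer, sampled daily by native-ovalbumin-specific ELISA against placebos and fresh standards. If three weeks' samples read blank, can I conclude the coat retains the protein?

A blank sample shows retention only if escaping protein would have been detected. This ELISA recognizes native ovalbumin, so the question is how much remains native after manufacture.

Freeze-drying is a minor concern, because a tenfold excess of inulin should protect the protein in a sugar glass. Heating is much more serious. Ovalbumin unfolds at roughly 80 °C in water, and although drying raises that temperature considerably, 190 °C exceeds both the glass transition of inulin and the melting point of mannitol, about 166 °C. Twenty minutes is ample for an implant this small to heat through, so the coat offers little insulation. The protein will sit in a softened or molten matrix, where unfolding, aggregation and reaction with inulin's reducing ends or breakdown products are likely.

The loss would need to be extensive to hide a complete release, since 1 mg in a few millilitres is thousands of times a typical ELISA detection limit. A small surviving fraction could therefore reveal gross failure. However, these conditions could plausibly destroy essentially all native epitopes, and slow leakage would be hidden more easily still. Fresh standards show only that the assay works on unheated protein, while placebos establish only the background.

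Three weeks of blanks would therefore not establish retention. The ovalbumin will probably be largely denatured, and both sealed and leaking implants could read blank. Before starting, crush or cut open fully processed implants and measure ELISA recovery against unheated cores and the nominal 1 mg. Include deliberately pierced implants in the leak test, and follow mannitol or inulin release as an independent indicator of coat integrity. Measure total protein in both the buffer and the final cores, using a method that includes insoluble aggregates. If native recovery is poor, a lower-temperature sealing process is needed, however well the coat holds.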